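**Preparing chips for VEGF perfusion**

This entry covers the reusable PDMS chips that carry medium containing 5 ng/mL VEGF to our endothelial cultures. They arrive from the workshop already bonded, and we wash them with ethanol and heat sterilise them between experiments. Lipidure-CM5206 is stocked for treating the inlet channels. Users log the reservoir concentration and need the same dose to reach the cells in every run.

Delivered doses fall when PDMS captures protein, and Lipidure applied in ethanol alone may barely help.

1. In the hood, dissolve 71 mg in 1 mL ethanol plus 9 mL chloroform (0.5 wt%). Swelling probably secures the polymer, so blocking survives our cleaning.
2. Briefly fill and empty only the inlet channels, because the coating prevents cell attachment. Use glass and PTFE, which resist chloroform.
3. Dry to unchanging weight, since chloroform injures cells, then sterilise and rinse.
4. Assay outlet VEGF, because the limited evidence covers only albumin.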